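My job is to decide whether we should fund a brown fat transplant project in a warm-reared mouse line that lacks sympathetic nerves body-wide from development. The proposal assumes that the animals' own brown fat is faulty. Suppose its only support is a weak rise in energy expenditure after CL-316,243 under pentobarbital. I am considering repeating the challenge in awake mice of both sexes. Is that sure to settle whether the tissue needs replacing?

I need to pair the awake repeat with a test of isolated brown adipocytes. So no, the repeat alone isn't sure to settle it. It can remove most of the gap, but males may retain a deficit, and a whole-animal response also depends on delivery of drug, oxygen and fuel.

Skipping it would be worse. In mice like ours, the pentobarbital assay can show a large deficit despite normal brown fat, so we could end up replacing healthy tissue.

I'll acclimate the mice for 90 minutes in individual cages at 33 °C, inject saline and then 1 mg/kg CL-316,243, and average the induced expenditure over minutes 40–180 after saline. An ANCOVA with genotype, sex and weight will give me comparisons within each sex. For the cells, I'll compare oxygen consumption side by side at baseline and after CL-316,243, oligomycin and FCCP. I'll also weigh the depots and measure UCP1.

If cells, depot mass and thermogenic proteins are normal, I'll advise against funding the project on this rationale, even if awake males still lag.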